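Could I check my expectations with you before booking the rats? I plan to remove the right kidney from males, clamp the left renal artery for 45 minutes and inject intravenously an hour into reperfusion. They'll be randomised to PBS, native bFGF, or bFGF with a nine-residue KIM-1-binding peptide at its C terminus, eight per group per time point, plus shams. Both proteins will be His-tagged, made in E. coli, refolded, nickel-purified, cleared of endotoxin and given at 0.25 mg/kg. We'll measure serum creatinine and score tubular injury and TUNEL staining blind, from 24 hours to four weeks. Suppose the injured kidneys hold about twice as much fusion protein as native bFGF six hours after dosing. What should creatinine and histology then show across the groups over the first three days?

Let's start with what differs between our two proteins besides targeting. The peptide could alter folding or receptor binding, and a shared purification doesn't guarantee equal active fractions after refolding. However, nine residues on the flexible C terminus sit outside bFGF's folded core. We would need something approaching a twofold potency change to rival the exposure difference, which is unlikely, and a proliferation dose-response on both batches would reveal it. Equal mass also means roughly 5% fewer fusion molecules, which is too little to matter.

Next we ask whether the extra protein can help. KIM-1 appears on injured proximal tubules, the cells we want to protect, and at six hours their fate is still being decided. We can't reverse established necrosis, though, and twice the exposure needn't give twice the benefit. With the right kidney gone, creatinine will reflect any protection directly.

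We should therefore expect shams to stay near their baseline, while PBS rats show a severalfold creatinine rise, peaking at roughly 24 to 48 hours and easing by day three. Native bFGF should blunt that rise, and the fusion should lower it further without reaching sham values. Necrosis, casts and TUNEL staining should follow the same order, with tubular structure recovering more slowly than creatinine. The two protein groups may overlap at individual time points.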